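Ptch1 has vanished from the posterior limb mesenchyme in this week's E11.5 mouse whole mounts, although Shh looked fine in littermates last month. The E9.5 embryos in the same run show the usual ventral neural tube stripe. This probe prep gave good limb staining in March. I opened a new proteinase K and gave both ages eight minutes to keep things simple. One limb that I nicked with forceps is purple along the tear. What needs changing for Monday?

Give the E11.5 embryos a longer proteinase K digestion. Eight minutes suits E9.5 but probably leaves the older limb too impermeable for the probe. The purple tear fits, since reagents could enter where the ectoderm was broken, and the E9.5 stripe shows that the probe and detection work.

Assuming you use 10 µg/ml at room temperature, about 20 to 25 minutes is a reasonable starting point. The new enzyme may differ in activity, so on Monday try 15, 22 and 30 minutes with a couple of embryos each, keeping an E9.5 control at eight. If embryos are scarce, halve them along the midline to compare times. Stop with 2 mg/ml glycine, rinse, and postfix for 20 minutes in 4% PFA with 0.2% glutaraldehyde. Choose the shortest time that gives a strong posterior domain with intact tissue, and write it on the enzyme aliquots.

Torn edges can also trap stain, so deliberately nick a spare limb on both sides and digest it for eight minutes. Colour at only the posterior nick confirms an access problem. If the whole series stays blank, run Ptch1 on limb sections, where penetration isn't limiting, with Shh alongside to check that these embryos' RNA has survived storage.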